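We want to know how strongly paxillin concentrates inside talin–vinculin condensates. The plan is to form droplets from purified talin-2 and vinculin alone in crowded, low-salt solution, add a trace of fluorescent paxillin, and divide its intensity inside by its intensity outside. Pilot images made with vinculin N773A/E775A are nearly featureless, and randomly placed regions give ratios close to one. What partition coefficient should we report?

Report none yet. The reason follows from how the signal arises.

1. After background subtraction, K = I(inside)/I(outside). Without a dense phase, both regions sample the same solution, so the ratio approaches one whatever paxillin prefers.
2. A dense phase needs a network of linked talin dimers. Vinculin's D1 fragment makes no droplets, probably because it supplies binding without links. The full-length protein is therefore the one to use.
3. Talin-2 is autoinhibited and nothing else here opens it, so vinculin must itself be open enough to engage it.
4. Either of vinculin's two head–tail contacts keeps it too closed. N773A/E775A weakens just one, which accounts for featureless images.
5. It follows that both must be disrupted. Combine N773A/E775A with K944Q/R945Q/K1061Q in full-length human vinculin.

Premix this protein with dimeric talin-2, dilute into the crowded buffer and wait one hour at room temperature. Confirm that droplets fuse, then add paxillin and calculate K at a fixed droplet age. Step 4 is established only in vitro with low salt and crowder, so compare both mutants again if you change buffers.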